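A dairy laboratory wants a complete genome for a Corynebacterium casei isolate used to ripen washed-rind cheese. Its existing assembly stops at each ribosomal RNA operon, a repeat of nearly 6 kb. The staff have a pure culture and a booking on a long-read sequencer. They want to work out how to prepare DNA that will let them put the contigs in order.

Each read derives from one fragment. To bridge a repeat of length R with anchors of length A, that fragment must measure at least R + 2A, or about 8 kb with 1 kb anchors.

In the related C. glutamicum, mechanical disruption leaves around 2–8 kb, so few fragments would qualify. Detergents spare DNA but can leave the cells closed. The envelope therefore needs weakening without force. Zymolyase, though sold for a yeast glucan these bacteria lack, also supplies protease, and with detergents it can free roughly 20 kb DNA from C. glutamicum.

That suggests this pilot:

1. Suspend cells from 25 ml of saturated culture in 2 ml of 5 mM DTT, 2 mM EDTA, 250 mM NaCl, 1 mg/ml RNase A and 2% apiece of SDS, Triton X-100 and Tween-80.
2. Digest with 30 units of Zymolyase 100T for 30 minutes at 50°C, then 3 hours at 37°C.
3. Recover DNA by gentle phenol:chloroform:isoamyl alcohol extraction and isopropanol precipitation.

Neither the mechanism nor transfer to C. casei is established, so compare fragment size and fluorometric yield against an enzyme-free tube.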